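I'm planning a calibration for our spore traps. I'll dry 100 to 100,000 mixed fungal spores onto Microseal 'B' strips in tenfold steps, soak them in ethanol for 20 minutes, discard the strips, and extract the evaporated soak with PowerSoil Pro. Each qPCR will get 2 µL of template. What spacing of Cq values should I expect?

Your prediction rests on what you load onto a surface, yet you'll extract only what washes off it. A dilution series keeps its spacing through such a step only if a steady, measurable fraction gets through.

With ethanol or acetone soaks of this film, that can't be assumed. Instead of the ideal 3.3 cycles per step, you may get no amplification even from the top load, and wrongly blame your primers. The failure is unexplained, and extending the soak to two hours doesn't rescue it.

Skip the ethanol and bead-beat the strips, since their adhesive can take it. Curl a 3 × 1 cm piece, edges only touching, into the bead tube with 800 µL of lysis buffer. Beat for three 45-second cycles at 4.5 m/s, chill, and repeat. Run equal aliquots without film alongside. Expect similar copy numbers from both series, and take the lowest load that amplifies consistently as your detection limit.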